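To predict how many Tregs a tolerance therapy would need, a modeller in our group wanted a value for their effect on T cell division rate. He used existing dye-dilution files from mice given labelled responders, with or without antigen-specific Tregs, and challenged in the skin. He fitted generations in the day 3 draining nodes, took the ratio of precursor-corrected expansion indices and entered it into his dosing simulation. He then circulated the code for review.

The input needs replacing before any dose is predicted. Tregs seem to retain divided responders that control nodes export, so his parameter could even point the wrong way. Precursor correction cannot recover cells that have gone. He needs absolute counts and generation profiles from node, spleen and challenged skin on successive days, starting with days 3 to 5. He should fit these jointly, letting both division and exit differ between groups. Because retention is inferred from only one infection system, he should check whether nodal gains actually accompany peripheral deficits.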